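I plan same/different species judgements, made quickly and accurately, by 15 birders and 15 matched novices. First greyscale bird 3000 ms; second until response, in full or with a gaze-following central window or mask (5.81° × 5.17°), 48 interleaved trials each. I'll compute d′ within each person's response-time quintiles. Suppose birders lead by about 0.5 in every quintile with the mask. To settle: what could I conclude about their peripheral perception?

Let's imagine we announce better peripheral perception in birders and turn out to be wrong. Which step let us down?

We might first suspect that birders simply took longer and bought accuracy with time. Quintiles are relative to each person, so a birder's fastest fifth could be slower than a novice's. But for that to explain everything, birders would have to be substantially slower throughout, with extra time buying the same 0.5 even among the slowest responses, where accuracy usually levels off or falls. That is unlikely, and we can check it by plotting d′ against each quintile's actual response time and comparing heights where the curves overlap. With only nine or ten trials per bin, we should trust the overall gap more than its apparent flatness.

Now we step back to the first bird. Everyone sees it for three seconds with central vision available. A birder can identify it, remember it compactly and know which marking to look for next. That could improve the judgement even if both groups had identical peripheral sensitivity, and no response-time analysis would reveal it. Such knowledge probably contributes, although birders must still extract the matching information from outside the mask. It therefore limits our explanation of the advantage without making the advantage false.

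So we can conclude that birders discriminate species better when the second bird is visible only outside roughly the central five to six degrees, in fast and slow responses alike, and that a speed-accuracy trade-off is an unlikely explanation. To claim a specifically peripheral advantage or a wider perceptual field, we need the other conditions you have planned. A larger lead with the mask than with the window would support that claim, whereas a similar lead everywhere would indicate general expertise that survives the loss of central vision.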